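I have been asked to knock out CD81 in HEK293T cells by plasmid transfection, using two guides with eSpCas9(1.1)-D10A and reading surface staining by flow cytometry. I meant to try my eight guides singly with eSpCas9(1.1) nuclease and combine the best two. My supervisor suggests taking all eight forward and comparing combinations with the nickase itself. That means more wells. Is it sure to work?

My original plan could throw away useful guides, since poor cutters with this nuclease can pair well with its nickase. So yes, testing combinations finds good pairs that I would otherwise never try, and the effect is established in plasmid-transfected human lines. It cannot promise to rescue every guide, and the two selection strategies have not been compared directly. I will use the nuclease to identify strong partners, match each weak guide to one on the opposite strand, PAMs outward and within about 100 bp, and choose by CD81 loss with the nickase.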